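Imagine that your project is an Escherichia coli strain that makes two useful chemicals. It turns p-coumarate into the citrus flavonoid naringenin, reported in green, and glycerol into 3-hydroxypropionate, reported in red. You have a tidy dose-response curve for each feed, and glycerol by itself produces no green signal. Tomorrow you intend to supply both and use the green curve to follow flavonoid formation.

Will that curve still apply? Glycerol cannot replace p-coumarate, but fluorescence also depends on uptake, enzyme activity and the state of the cell. Here glycerol could also affect the malonyl-CoA supply. Even a compound that contributes no carbon to the ligand can amplify a response, and you will see that only when the true precursor is present.

So choose unsaturated doses that permit normal growth, and prepare four cultures: no addition, p-coumarate (A), glycerol (B), and both. Measure mean fluorescence per cell and calculate E = (F_AB − F_B)/(F_A − F_none). You are dividing the green response with glycerol by the response without it. Independence gives 1. Exchange the letters to check red.

If biological replicates show a real departure, titrate glycerol downward, remembering that small doses can still act. Retest with only the affected sensor. Then delete a suspected linking enzyme, repeat the four cultures, and recalibrate both colors.

In Corynebacterium glutamicum, QsuB provides such a link, allowing quinate to boost a benzoate-driven muconate signal. That narrow precedent predicts neither direction nor size in your strain. Measure E yourself, and use HPLC before claiming more naringenin.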